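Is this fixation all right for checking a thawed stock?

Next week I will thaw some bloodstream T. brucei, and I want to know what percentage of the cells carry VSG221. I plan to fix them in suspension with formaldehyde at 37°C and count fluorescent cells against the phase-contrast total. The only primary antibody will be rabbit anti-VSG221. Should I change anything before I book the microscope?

A cell lights up in this assay when antibody can reach and recognize its target after fixation. Your percentage therefore reflects the population only if fixation leaves that target detectable.

In bloodstream T. brucei, this fails for some proteins underneath the coat, including ISG-70 and GPI-PLC. Formaldehyde added directly at 37°C leaves them unstained even with Triton, so for those you chill, pellet, resuspend and fix at 0°C. Your sole target, however, is the coat itself. VSG stains equally well after either preparation, which means your plan is fine.

I would run it like this:

1. Have the cells in buffer at 37°C. PBS at pH 7.5 with 10 mM glucose, 40 mM sucrose and 0.1 mM adenosine is suitable.
2. Mix in an equal volume of 6% paraformaldehyde at the same temperature, giving 3%, and leave for 10 minutes.
3. Wash twice to remove the fixative, then let the cells attach to poly-lysine slides.
4. Block for one hour at room temperature in 5% BSA with 0.1 M methylamine.
5. Incubate with anti-VSG221 overnight, wash, and add fluorescent secondary for one hour, all at room temperature. You can omit detergent because the coat faces outward.
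6. Wash and mount. Include a slide without primary to show background and, ideally, a line expressing another VSG to show that the antibody distinguishes variants.
7. Pick fields in phase contrast so that bright cells do not steer your choice, and use one exposure throughout. Count a few hundred intact cells, divide the number with a stained coat by the total, and multiply by 100.

An intact, unstained cell among brightly outlined neighbours can be scored as VSG221-negative in the ordinary way. Book the microscope and fix at 37°C.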